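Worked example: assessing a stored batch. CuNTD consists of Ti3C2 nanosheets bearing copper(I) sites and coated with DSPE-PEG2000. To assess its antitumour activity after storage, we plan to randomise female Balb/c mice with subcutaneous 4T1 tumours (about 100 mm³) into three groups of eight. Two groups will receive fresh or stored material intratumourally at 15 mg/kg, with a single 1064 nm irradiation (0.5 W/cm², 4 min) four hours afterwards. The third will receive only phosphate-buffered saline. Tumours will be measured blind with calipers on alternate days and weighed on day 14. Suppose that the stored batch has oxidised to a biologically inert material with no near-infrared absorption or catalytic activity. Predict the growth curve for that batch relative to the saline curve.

The stored-batch curve should essentially overlap the saline curve. Both groups should grow steadily from about 100 mm³, roughly five- to tenfold or more over two weeks, with day-14 weights differing only by normal variation between mice.

Inert material can neither convert light into heat nor catalyse the formation of reactive oxygen species, so both routes to tumour killing are lost. That leaves the laser, which these mice receive and the saline mice do not. Could it slow growth by itself? It would have to hold the tumour above about 43 °C for a prolonged period, or near 50 °C for a few minutes. Tissue absorbs weakly at 1064 nm, and 0.5 W/cm² is about half the usual skin exposure limit at that wavelength. A single four-minute exposure should warm the tumour by only a few degrees, far too little to alter a fortnight of 4T1 growth.

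The stored batch will therefore show no antitumour activity, while fresh material, if active, will give a curve below the other two.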